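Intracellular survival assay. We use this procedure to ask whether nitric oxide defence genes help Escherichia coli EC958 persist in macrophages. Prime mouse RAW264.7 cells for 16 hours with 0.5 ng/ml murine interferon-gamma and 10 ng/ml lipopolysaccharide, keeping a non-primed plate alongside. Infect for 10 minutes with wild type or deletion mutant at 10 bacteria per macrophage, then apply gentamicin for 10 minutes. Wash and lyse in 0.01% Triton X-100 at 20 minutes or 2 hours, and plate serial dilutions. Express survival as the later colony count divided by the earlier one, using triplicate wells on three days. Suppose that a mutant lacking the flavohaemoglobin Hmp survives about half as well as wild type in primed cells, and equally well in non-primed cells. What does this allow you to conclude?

My colony ratio measures the net killing and growth of recoverable bacteria between 20 minutes and 2 hours. Dividing by the early count largely removes differences in uptake. Incomplete lysis or surviving extracellular bacteria could shift the ratio, but should affect both strains similarly on each plate, so they are unlikely to create a twofold gap confined to primed cells.

What if priming produced no NO? The doses are modest, but interferon-gamma and lipopolysaccharide act synergistically, and 16 hours is ample for RAW264.7 cells to induce NO synthase. Without NO, I would expect the mutant to match wild type on both plates, so the result itself argues against failed priming. Priming also strengthens the oxidative burst and other defences, but these would have to single out bacteria lacking an enzyme whose established job is removing NO. That is much less likely than NO itself doing so.

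I conclude that Hmp supports early survival of EC958 in activated macrophages, by about twofold, most likely by detoxifying NO, with no detectable benefit in non-primed cells. Rescue by an NO synthase inhibitor, with nitrite measured alongside, would demonstrate the NO dependence directly, and complementation would confirm the gene assignment.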